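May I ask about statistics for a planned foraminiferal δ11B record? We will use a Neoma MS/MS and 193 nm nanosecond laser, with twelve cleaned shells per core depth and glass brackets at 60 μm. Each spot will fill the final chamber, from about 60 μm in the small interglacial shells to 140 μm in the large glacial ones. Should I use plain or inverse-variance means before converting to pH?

Either mean assumes that all the measurements are centred on the truth. In your design, a setting follows the specimen while the standard stays fixed. Whenever instrumental bias depends on such a setting, the calibration fits some specimens better than others, and whatever determined the setting leaks into the data.

Here shell size determines beam size. On your system, carbonate values climb as the beam widens beyond that used on the glass. You may have learned to expect a decline, from plasma loading or from earlier spectrometers, but this one goes the other way, perhaps because broad beams yield coarser particles. Your glacial shells would read heavy, overstating glacial pH. Inverse-variance weighting would make matters worse, because the widest spots have both the smallest errors and the most bias.

Fix this at acquisition, since the trend rests on few materials and has no universal slope. Use one diameter that fits the small shells, 60 μm, on every shell and on the glass, at 4.5 J/cm² and 12 Hz in the same mode. Keep it even if calcite ablates much faster, because matching beam size works better than matching mass removed. Aim for about 40 mV of 11B on 10^11 Ω amplifiers, and add shells at depths that fall short. Check that secondary carbonates agree with accepted values, with no trend against signal or B/Ca. Then take plain means, with uncertainties from the scatter between shells.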